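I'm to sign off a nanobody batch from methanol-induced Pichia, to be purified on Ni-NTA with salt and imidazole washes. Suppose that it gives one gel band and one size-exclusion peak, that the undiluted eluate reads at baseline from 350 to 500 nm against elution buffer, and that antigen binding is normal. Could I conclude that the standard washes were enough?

A single band wouldn't establish that alone. Nonprotein material fastened to a product can travel through a column with it and never stain. In Pichia preparations this can be a yellow pigment, which resists salt, imidazole and Triton X-100. It comes off immobilized nanobodies with 20 column volumes of 1% LDAO, followed by 30 to clear that detergent.

But pigment that escapes a gel still absorbs broadly around 400 nm. This eluate would be flat across that whole region without any detergent treatment, so there would be nothing for LDAO to fix. On those results I would conclude that the standard washes sufficed, and sign off the batch as it stands.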